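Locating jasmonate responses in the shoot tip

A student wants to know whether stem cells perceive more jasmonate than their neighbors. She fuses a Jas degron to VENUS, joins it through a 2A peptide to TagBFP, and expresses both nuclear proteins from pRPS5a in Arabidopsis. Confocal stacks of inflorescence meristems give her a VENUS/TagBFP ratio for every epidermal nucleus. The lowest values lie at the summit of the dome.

In this tissue, pRPS5a-driven VENUS-2A-TagBFP reads lower at the center even without a degron, so her dip may exaggerate jasmonate signaling. She should first image a matching degron-free line under identical conditions and map its ratio. For every plant in both lines, she then divides the central ratio by the peripheral ratio. Finally, she divides the sensor mean by the control mean and bootstraps plants for a confidence interval. Only a quotient convincingly below one supports stronger stem-cell signaling. Until she has that control, the meaning of the dip remains open.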